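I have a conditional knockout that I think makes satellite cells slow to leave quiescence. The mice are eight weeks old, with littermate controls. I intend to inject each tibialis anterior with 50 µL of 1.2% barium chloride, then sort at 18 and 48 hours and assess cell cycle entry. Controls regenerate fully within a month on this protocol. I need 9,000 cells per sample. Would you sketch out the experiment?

The change that matters most is to inject 10 µL in both genotypes. At 50 µL, most satellite cells are gone by your first harvest, and those left divide late. The injury would impose on your controls the very behaviour you hope to detect in the knockout. Full recovery at a month offers no protection against this, because the differences between volumes have faded by then.

Keep the concentration at 1.2%, and provide anaesthesia and analgesia. Load a microsyringe fitted with a 30-gauge needle, advance along the muscle's length, and dispense over roughly ten seconds as you draw back. Wait briefly before removing the needle.

Before committing your cohort, run both time points with a few animals, including uninjured mice of each genotype. Divide the count per injured muscle by the matching uninjured count. Expect only about half to remain at 18 hours, even with the smaller injection.

For breeding purposes, assume a cautious 1,800 cells per muscle. Your requirement is then 9,000 ÷ 1,800, or five muscles per sample. Revise this once you have your own yields.

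Reserve some muscles for Pax7 staining, which shows whether cells are really missing from the tissue. A third to a half should remain at 18 hours, and much lower survival calls for a look at your technique. Cut at several levels, too. A small injection can miss regions, adding quiescent cells to your sort, and the first remedy is better placement.

Finally, present cell numbers beside Ki67 percentages, since your genotypes might also differ in survival. Around one control cell in five should stain during these two days, though staining does not prove that a cell has divided.

These expectations rest on sparse evidence from young mice, and 10 µL may not be ideal, so let your pilot confirm them.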